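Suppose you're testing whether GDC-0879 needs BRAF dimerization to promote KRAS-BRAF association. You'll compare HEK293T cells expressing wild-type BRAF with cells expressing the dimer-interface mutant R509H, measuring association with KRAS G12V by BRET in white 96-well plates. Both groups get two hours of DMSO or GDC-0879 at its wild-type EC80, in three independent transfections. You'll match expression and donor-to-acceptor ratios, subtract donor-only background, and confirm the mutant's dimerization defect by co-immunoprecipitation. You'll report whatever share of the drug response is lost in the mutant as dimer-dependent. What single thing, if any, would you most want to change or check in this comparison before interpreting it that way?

The drug first has to enter the cells, and with the same cell line and two-hour exposure, uptake and loss to the medium should be alike in both groups. Matched expression also makes unequal depletion by the target unlikely.

It then has to bind BRAF, and here the groups may differ. GDC-0879 favours the active-like, αC-in kinase conformation, which is coupled to dimerization. Weakening the interface with R509H can therefore reduce the drug's apparent affinity in competition with cellular ATP. A concentration chosen on wild type need not occupy the mutant equally. With a Hill slope of one, your EC80 is four times the wild-type EC50. If the mutation shifted the EC50 fivefold without changing the maximum, the response would fall from 80% to about 44% of maximum. You would call nearly half the effect dimer-dependent even though drug-bound mutant associated with KRAS perfectly well.

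Once bound, BRAF must associate with KRAS and generate a signal. Your matched donor-to-acceptor ratios and donor-only subtraction handle the main optical biases, and DMSO controls reveal any baseline difference. Residual pairing, including with endogenous RAF, could preserve some response, but that would tend to understate dependence. Co-immunoprecipitation supports the intended defect, yet it says nothing about how much drug the mutant has bound, and independent transfections would repeat the same dosing bias.

I would therefore replace the single dose with a full concentration-response curve for each construct, extending to a plateau within the drug's solubility, and compare EC50 and maximal BRET increase separately. A right shift with the same maximum would mean that the interface affects potency, while a lower plateau would support a requirement for it even at saturating drug. If the mutant never plateaus, the share cannot be assigned. At the wild-type EC80 alone, there is a substantial risk of reporting weaker drug binding as a need for dimerization.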